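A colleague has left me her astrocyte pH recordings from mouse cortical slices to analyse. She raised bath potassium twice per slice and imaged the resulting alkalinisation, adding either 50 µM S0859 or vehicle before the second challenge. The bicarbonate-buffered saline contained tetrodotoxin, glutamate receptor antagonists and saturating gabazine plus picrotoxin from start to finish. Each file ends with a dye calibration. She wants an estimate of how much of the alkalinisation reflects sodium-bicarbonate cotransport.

With S0859 in brain tissue, I need to ask whether the signal could depend on GABA-A receptors, since this concentration can abolish their responses. That would matter if she had stimulated a working circuit and watched the astrocytes follow its activity. Here she drove them with potassium, and the receptors were blocked throughout both challenges. There is no GABA-A response left for the drug to remove, so I can treat this as an ordinary transport assay.

First, I will subtract background and convert each cell's fluorescence ratio to pH using its calibration. I will exclude cells that drifted out of focus or lost their dye, making those decisions before I look at the treatment labels.

Next, I will measure the pH just before each challenge and fit the initial rise over a fixed window. That slope is my main measure, because the later plateau also reflects processes pulling pH back down. If the drug has shifted starting pH appreciably, buffering will differ too, and I will compare fluxes using J = β_total × dpH/dt, stating which buffering values I used.

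For each cell I will then calculate R, the second response divided by the first. The most important correction is for repetition, since a second potassium challenge need not match the first even without a drug. Her vehicle slices provide that reference, so the inhibited fraction is 1 − R_S0859/R_vehicle.

Cells in one slice share a bath and a history. I will average them within slices, then within animals for each treatment, and calculate the confidence interval across animals. The figure will show example traces alongside those animal values.

I will send her the result as the S0859-sensitive fraction of potassium-evoked alkalinisation, which is the usual pharmacological estimate of cotransport, and put the bath composition in the legend. The recordings she has already made are enough for that.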